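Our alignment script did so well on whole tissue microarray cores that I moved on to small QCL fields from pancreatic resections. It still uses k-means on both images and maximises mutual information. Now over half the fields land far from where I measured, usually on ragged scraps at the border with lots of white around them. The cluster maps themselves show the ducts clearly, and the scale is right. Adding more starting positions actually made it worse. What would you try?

Your score is probably rewarding background. Mutual information (MI) ignores what labels mean, so tissue on blank can count as agreement even when blank has its own cluster. Outlines helped with whole cores, but now more starts just find more false optima.

To confirm, place a few failed fields by hand. If the border positions score higher, the objective needs fixing.

1. Label background, including empty lumens, 0 in both images and cluster the rest. Use near-white stain pixels and low raw absorbance, since normalisation makes empty pixels look absorbing.

2. Maximise restricted mutual information, which penalises tissue on blank while leaving tissue pairings free: MI + m·log(1−α) + b·log(1 + αm/b). Here MI includes background, m is the fraction of pixels blank in exactly one image and b the fraction blank in both. Use one log base, drop the last term when b = 0 and start with α = 0.25. Placements should hold from 0.2 to 0.4.

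3. Restrict the search to about a millimetre around the expected position, using stage coordinates or a rough click. Fields from one slide can share a single stage-to-scan transform. Exclude any padding too.

4. If failures persist, try normalised MI on shared tissue. Reject positions where less than about 80 to 90% of the field's tissue lands on section tissue, because small samples inflate MI. Inspect the top five distinct peaks.

If your hand placement scores higher instead, the search is missing a narrow peak, so use a grid with steps smaller than a duct, then refine. For stubborn fields, fit a rigid transform to four to six duct landmarks. Keep ten hand-placed fields as a test set for each change.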